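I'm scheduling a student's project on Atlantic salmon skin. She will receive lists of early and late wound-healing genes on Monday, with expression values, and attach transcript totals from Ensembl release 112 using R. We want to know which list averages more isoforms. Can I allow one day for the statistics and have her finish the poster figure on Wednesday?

Your timetable goes straight from downloading totals to averaging them, with no look at where they end. Automatically assembled records can be cut off at a set size. Large totals then get understated while small ones remain intact.

Whichever healing phase uses more isoform-rich genes would probably be shortchanged most, so her poster could show a misleadingly small difference.

Salmon counts in that release reach ten and go no further, apparently for a technical reason that remains unverified. A ten may thus stand for something larger. Wednesday is feasible if she spends Monday tabulating the full annotation and finding each list's fraction of tens. On Tuesday, she should average only genes below ten in both lists, and run an expression-stratified permutation Wilcoxon test twice, omitting the tens and then including them as ties. Wednesday's figure should end at "10+", with the exclusion and both test outcomes in its legend.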